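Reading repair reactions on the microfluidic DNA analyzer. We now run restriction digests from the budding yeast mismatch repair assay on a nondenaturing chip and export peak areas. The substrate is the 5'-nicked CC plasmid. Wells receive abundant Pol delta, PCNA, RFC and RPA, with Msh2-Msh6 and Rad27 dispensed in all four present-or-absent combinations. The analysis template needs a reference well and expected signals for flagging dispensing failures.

Pol delta's strand displacement signal nearly vanishes when Msh2-Msh6 slightly exceeds PCNA, whatever instrument reads the digest. Suppression works through PCNA interaction and needs no mispair binding.

1. Enter moles of Msh2-Msh6 divided by moles of PCNA trimer. Near 1.3, expect product with neither addition, almost none with Msh2-Msh6 alone, and recovery with both. Titrate to confirm this locally.
2. Exempt the Msh2-Msh6-only well from automatic failure flags, because a missing product peak is expected. Verify it with a duplicate containing excess PCNA, which should regain product.
3. Make that Msh2-Msh6-only well the reference for Rad27 activity. Subtracting the polymerase-only well would deduct signal that the complete reaction does not carry as background.
4. Export total cut DNA and correctly sized product separately. A displaced flap slows one fragment on gels, so locate that species on your chip by running the polymerase-only digest both ways.
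5. Interpret the Rad27-only well cautiously. It can give normally sized product, so correct sizing alone does not prove mismatch-directed repair.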